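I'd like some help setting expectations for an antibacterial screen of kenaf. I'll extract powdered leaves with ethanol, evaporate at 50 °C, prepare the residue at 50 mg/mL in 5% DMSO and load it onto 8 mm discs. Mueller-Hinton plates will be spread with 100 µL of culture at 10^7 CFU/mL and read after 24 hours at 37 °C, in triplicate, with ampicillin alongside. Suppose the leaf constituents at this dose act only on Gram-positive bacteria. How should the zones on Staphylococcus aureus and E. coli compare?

Let's start with what goes onto the disc. If we load roughly 20 to 50 µL, we deliver 1 to 2.5 mg of extract, which diffuses outward while the lawn grows. We see clearing wherever the active constituents reach an inhibitory concentration in time.

Could the DMSO clear a zone by itself and blur the comparison? At 5%, each disc carries only about 1 to 2.5 µL of it. Suppressing these organisms generally takes sustained exposure to around 10% or more, and ours starts below that and quickly dilutes into the agar. It would need to be far more concentrated to produce a halo, so we can expect growth right up to a disc carrying only the vehicle.

We might also wonder whether the active material will travel far enough. An ethanol leaf extract contains waxes and pigments that barely move through agar, but also smaller phenolics and other moderately polar compounds that diffuse reasonably well. With milligram loading and activity at this dose assumed, slow diffusion should limit the size of the zone without changing which organism responds. S. aureus is Gram-positive and will be inhibited, while E. coli is Gram-negative, with an outer membrane and efflux pumps that exclude many plant compounds.

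So we should see a clear zone extending beyond the 8 mm disc on S. aureus, and growth up to the disc edge on E. coli. The S. aureus zone will probably be modest and smaller than the ampicillin zone, although its diameter can't be predicted from the dose alone. We would record E. coli as no inhibition, which is 8 mm if our diameters include the disc. Ampicillin should give zones on both, provided the strains are susceptible.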